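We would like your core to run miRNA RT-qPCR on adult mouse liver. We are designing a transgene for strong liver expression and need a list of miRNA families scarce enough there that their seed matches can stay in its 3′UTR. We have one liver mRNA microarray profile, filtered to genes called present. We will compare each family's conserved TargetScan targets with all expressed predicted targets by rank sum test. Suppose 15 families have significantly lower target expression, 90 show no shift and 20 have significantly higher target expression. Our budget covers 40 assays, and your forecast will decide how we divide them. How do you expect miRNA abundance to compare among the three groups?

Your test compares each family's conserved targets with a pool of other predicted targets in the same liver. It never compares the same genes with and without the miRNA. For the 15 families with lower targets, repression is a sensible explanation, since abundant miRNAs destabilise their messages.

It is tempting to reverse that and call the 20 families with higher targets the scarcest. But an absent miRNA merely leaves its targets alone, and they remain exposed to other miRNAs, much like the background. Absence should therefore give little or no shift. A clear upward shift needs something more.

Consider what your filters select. They give each family its own collection of expressed genes, and those collections are not matched for promoter strength, UTR length or GC content. With hundreds of targets, a modest bias in such properties could produce a significant upward shift. That is a possible explanation which your array cannot confirm, but it requires nothing of the miRNA at all.

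Does a raised set then tell you anything that a flat set does not? Most miRNA families are scarce in any one tissue, so the unshifted group should already be dominated by families too rare to repress measurably. Becoming rarer still would hardly move their targets. I have equally little basis for expecting raised targets to mark extra miRNA. A slight difference either way is beyond what I can work out beforehand.

My forecast has two levels: the 15 lower-target families will be more abundant on average, and the raised and unshifted families will look much alike. I hold that with reasonable confidence, expecting individual exceptions. Give four assays to the lowered group, and share 36 among families whose seeds occur in your UTR, with equal priority for raised and unshifted ones. Clear a seed only when the members sharing it measure low.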